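When DNA ligase joins a strand to a nucleotide on a flexible tether, the unpaired splint bases opposite the tether strongly affect yield. Filling that gap with a long run of adenines can nearly abolish ligation. Across hexaethylene glycol (HEG), six adenines give roughly 10 to 40 times less product than six thymidines, depending on incubation time. Use two thymidines, which give about 90% ligation in six hours. At that time point, omitting the spacer leaves little product, and a HEG spacer roughly halves the yield.

Long adenine runs likely stay stacked and hold the junction beyond the tether's reach, whereas thymidines loop out. Spacer bases may also affect ligase binding or junction positioning, since thymidines are faster even at two bases, where both should fit.

This holds for T4 DNA ligase at 20°C, with HEG-tethered dC at a short model junction. Two adenines start slower but nearly catch up by six hours, and adenine is somewhat faster with a one-base spacer. Ordinary nicked duplexes need no spacer.

If you use another tether, tethered base or ligase, or a long RNA or library, compare two- and six-base spacers of thymidine and adenine in duplicate at 2, 6 and 20 hours. Keep two thymidines if they lead with good yield and reject mismatches; otherwise, screen one to eight thymidines alongside two adenines, choosing by yield and mismatch rejection.

For another tether, the first length to try in that screen is the one spanning about 0.79 times the tether's extended phosphate-to-phosphate length. For n stacked bases, with m = n + 1, the estimated span in ångströms is:

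d = √[(3.3m)² + (20 sin(17.3° × m))²]

1. Design the splint with two unpaired thymidines opposite HEG. If the spacer must be longer, keep it thymidine and incubate for 20 hours, which gives high yields with up to six bases.

2. Combine 3.3 µM phosphorylated substrate, 1.25 equivalents each of splint and acceptor strand, and 4 µM ligase. Keep ATP at or below 33 µM, because the usual 1 mM lowers yield and leaves adenylated intermediate.

3. Include a mismatched splint. Tethered dT can ligate substantially opposite G with two thymidines, whereas two adenines suppress this error.

4. Follow each tethered base over time on a denaturing gel, quantifying substrate, product and adenylate, which runs about one nucleotide above substrate. After six hours on matched two-adenine splints, expect dA and dT to give roughly a quarter as much product as dC and dG.

By default, use two thymidines, low ATP and a slight excess of ligase for six hours at 20°C.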